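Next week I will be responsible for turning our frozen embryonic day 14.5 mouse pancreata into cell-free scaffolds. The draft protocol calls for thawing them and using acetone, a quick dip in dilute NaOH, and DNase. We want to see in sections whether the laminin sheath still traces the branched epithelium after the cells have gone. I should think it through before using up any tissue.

It is tempting to trust a protocol with so little alkali in it, but pancreas at this stage does not keep its form through these steps. I would be left with crumpled matrix and interrupted sheaths. Immaturity of the matrix might be why, though the processing itself could be to blame. Either way, crosslinking with EDC beforehand prevents it. That step is crucial at day 14.5, and it works on frozen-thawed tissue, so our stock is suitable.

Straight after thawing, I'll swirl the rudiments for 5 minutes at room temperature in 5 mM EDC made in 0.1 M MES, pH 4.7. Only after a water rinse will they go into acetone, for 30 minutes. Next is 10 mM NaOH until they turn transparent, about 8 minutes, followed by 500 U of DNase I for 30 minutes at 37°C, with water washes in between.

The cells still come out after this light treatment, so I am not giving up decellularization to keep the branches. I'm writing EDC into the draft as step one.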